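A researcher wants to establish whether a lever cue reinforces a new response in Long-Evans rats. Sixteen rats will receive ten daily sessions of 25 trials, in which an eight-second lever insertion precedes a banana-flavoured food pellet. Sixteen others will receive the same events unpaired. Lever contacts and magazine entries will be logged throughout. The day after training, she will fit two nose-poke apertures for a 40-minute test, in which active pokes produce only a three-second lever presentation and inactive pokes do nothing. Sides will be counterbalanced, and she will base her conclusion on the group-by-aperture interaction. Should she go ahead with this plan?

The lever must first acquire value, and 250 pairings with an eight-second cue should be ample. The contact and magazine records will show whether learning occurred, including whether any early reluctance to eat banana pellets passed. Some rats may approach the magazine instead of the lever and work less for the cue, which could dilute the effect, but sixteen per group gives a reasonable chance of detecting it across that mixture.

The rats must then discover the new response and experience its consequence. They readily investigate unfamiliar holes, and lever insertion is audible and visible enough to register within three seconds. The cue will lose some value without food during the test, but 40 minutes is unlikely to erase an early difference in cumulative pokes, and withholding food is what makes the result attributable to the cue.

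The main alternative explanations are already covered. A moving lever may be mildly reinforcing in itself, but the unpaired rats receive the same movement after equal exposure to lever and food. General activity is reflected at the inactive aperture, and counterbalancing handles side preferences. The unpaired lever could become somewhat inhibitory, although that alone would not be expected to produce a strong active preference in paired rats, and the four means will show the pattern behind the interaction.

She should go ahead as planned. An interaction in which paired rats favour the active aperture more than unpaired rats do would support the conclusion that the lever has become a conditioned reinforcer.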